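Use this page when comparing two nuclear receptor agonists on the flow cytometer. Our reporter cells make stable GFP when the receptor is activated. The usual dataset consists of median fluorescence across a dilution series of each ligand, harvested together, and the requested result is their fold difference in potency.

A single harvest can make a temporary potency gap look permanent. GFP accumulates, and a slower ligand may keep gaining ground.

1. Harvest entire dilution series at several times, because each EC50 can move independently.
2. Divide EC50_B by EC50_A at every harvest to expose drift, and confirm it in independent runs.
3. Track nascent target RNA at each ligand's EC80, defined at a recorded time, to compare onset at matched effect.
4. Attach harvest times to ratios that differ, since each describes only its own incubation.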